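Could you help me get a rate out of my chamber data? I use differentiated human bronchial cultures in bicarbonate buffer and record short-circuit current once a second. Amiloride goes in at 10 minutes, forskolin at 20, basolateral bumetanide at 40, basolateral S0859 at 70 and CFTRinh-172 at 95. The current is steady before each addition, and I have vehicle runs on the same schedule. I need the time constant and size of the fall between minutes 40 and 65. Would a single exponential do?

Yes, start with the ordinary fit. Extra care is needed when fitting the decline after S0859, because in bronchial cultures that drug evokes a brief rise, possibly through calcium-activated chloride channels, which overlaps the inhibition. Your window covers the bumetanide response and closes five minutes before S0859 enters the bath, so that rise cannot affect it.

1. Take the data from minutes 40 to 65 for each insert, and set time zero at the bumetanide addition. Average the steady current just before it to get your starting level.

2. Look at the same interval in the vehicle runs. They show how long the pipetting disturbance lasts and whether the current runs down by itself. Drop only the points recorded while the bath was mixing.

3. Fit I(t) = I∞ + A·exp(−t/τ) by nonlinear least squares. Here I∞ is the plateau under bumetanide, A is the decaying amplitude and τ is the time constant. Leave I∞ free, since bumetanide does not remove all of the current.

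4. Plot the residuals against time and check that they scatter evenly around zero. The fitted plateau should match the current you recorded near minute 65, and τ should change little if you start slightly later.

5. Calculate the size of the fall as the starting level minus I∞. To express it as a fraction of CFTR current, divide by the starting level minus the steady current after CFTRinh-172. In otherwise untreated cultures, expect somewhat more than half.

6. Fit each insert separately, then summarize within each donor before combining donors. Inserts from one donor are not independent biological replicates.

Report τ as an apparent time constant, because it includes the time bumetanide takes to cross the support and reach the cells. State the fitting window alongside it. The recordings you already have are enough for this analysis.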